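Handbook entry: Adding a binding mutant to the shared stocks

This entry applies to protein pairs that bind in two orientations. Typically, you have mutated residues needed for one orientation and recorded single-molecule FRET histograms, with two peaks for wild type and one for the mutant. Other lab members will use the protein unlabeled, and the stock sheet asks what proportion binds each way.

1. Enter "unresolved" for now. Even a terminal dye can selectively weaken one orientation, sparing both wild-type peaks while making a mild mutation look complete.
2. Measure the mutant itself, labeled and unlabeled, in one independent assay, such as pulling if the orientations differ mechanically. Wild-type controls cannot substitute, because dye and mutation effects need not add.
3. Convert each fraction f to odds, f/(1−f), and divide labeled by unlabeled odds to isolate the dye bias.
4. Record the unlabeled fraction, because the missing orientation may still dominate in the protein people use.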